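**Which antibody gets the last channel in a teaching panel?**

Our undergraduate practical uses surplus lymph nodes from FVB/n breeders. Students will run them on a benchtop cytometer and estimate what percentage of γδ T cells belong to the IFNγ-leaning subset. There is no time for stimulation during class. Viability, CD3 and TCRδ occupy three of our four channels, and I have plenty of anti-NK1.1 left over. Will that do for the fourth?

**Best answer:** Give that channel to CD27. NK1.1 switches its association between strains, tracking IFNγ-leaning CD27⁺ cells in C57BL/6J but IL-17-leaning CD27⁻ cells in FVB/n, including in lymph nodes. Your class could get convincing staining while scoring the wrong population.

Have students set a threshold on a sample stained without anti-CD27, then report CD27⁺ events as a percentage of live γδ T cells. Explain that this approximates cytokine bias. The switch has only limited evidence behind it, so check IFNγ and IL-17A against both markers in stimulated cells before term starts.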